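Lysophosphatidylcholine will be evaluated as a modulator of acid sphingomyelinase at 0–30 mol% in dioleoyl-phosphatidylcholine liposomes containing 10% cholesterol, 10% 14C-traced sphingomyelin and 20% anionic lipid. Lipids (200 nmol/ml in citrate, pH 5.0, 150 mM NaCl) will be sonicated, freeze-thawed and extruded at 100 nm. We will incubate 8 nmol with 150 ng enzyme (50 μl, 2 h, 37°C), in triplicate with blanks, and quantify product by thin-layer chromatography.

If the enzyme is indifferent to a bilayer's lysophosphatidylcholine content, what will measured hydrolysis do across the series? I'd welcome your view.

A misleading trend with normal blanks would most plausibly come from altered substrate presentation. Lysophosphatidylcholine reaches 48 μM in the assay, above the micellar threshold of common long-chain species alone. However, nearly all partitions into the membranes, leaving roughly micromolar free monomer. Solubilisation generally requires more than 30 mol%, and cholesterol stabilises the bilayer, while extrusion limits size differences. Substantial micelle formation is therefore unlikely.

Blanks would also miss a change in accessible sphingomyelin. Each reaction contains 0.8 nmol, roughly half facing outwards. Freeze-thawing and extrusion should keep that share similar throughout, and small leaks would not admit the enzyme. Exhausting this pool during two hours could conceal real modulation, but would not itself create a trend for an indifferent enzyme.

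Measured hydrolysis should therefore stay approximately flat from 0 to 30 mol%, provided lysophosphatidylcholine replaces dioleoyl-phosphatidylcholine. Both are zwitterionic, so substrate fraction and surface charge remain nearly constant. A substantial, graded change would suggest a real response to bilayer composition. Before interpreting a flat experimental series as indifference, confirm that conversion is well below the roughly 50% initially accessible, and shorten the incubation if necessary.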